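Ten thousand Borrelia cells can be enough for a poorly colonising mutant to match its parent in immunodeficient mice. Its missing gene then seems to matter only against immunity, yet a tenfold smaller dose exposes a large defect. Bacterial numbers probably approach a ceiling in so permissive a host.

My note on this reading is that a tie under easy conditions can conceal very unequal abilities.

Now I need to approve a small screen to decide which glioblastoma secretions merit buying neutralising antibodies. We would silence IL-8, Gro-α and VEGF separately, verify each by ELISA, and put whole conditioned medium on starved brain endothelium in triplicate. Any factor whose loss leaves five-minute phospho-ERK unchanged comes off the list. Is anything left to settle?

We would be eliminating candidates on a tie at one generous dose. Whole medium is my large inoculum, each knockdown is a weakened strain, and ERK phosphorylation, like bacterial load, can only climb so far. IL-8 knockdown can be invisible under these conditions, probably because what remains, together with the other factors, still saturates the cells. I can only suspect the same for Gro-α and VEGF, but we could end up crossing off all three.

Before screening, I'll run control medium at full strength, 1:5, 1:20, 1:50 and 1:100, extending the series if the signal holds. I want a response slightly short of maximal and comfortably above background, and for IL-8 the place to start is 1:20. The control and every knockdown medium will then be compared at that one dilution, made up in warm serum-free medium.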